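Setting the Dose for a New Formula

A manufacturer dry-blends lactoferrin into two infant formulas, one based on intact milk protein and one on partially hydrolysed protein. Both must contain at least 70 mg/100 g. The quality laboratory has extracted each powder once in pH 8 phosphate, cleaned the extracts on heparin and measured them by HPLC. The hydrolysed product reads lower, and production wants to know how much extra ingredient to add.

Most people would divide the target by the measured content and scale up the dose accordingly. That assumes the assay recovers all the protein. Lactoferrin can associate with food components, however, and calcium inhibits its capture on heparin. External standards correct neither loss.

Plain phosphate often recovers 90% or more. With partially hydrolysed formula, experience varies between laboratories, and roughly half may go missing. The cause is untested, so establish recovery before changing the dose.

1. Spike each powder across its expected range. Homogenise spiked and unspiked portions in warm 0.2 M phosphate at pH 8, check the pH and centrifuge. Extract the residue again and pool the extracts.
2. Load the aqueous extract onto heparin, wash, and elute with buffer containing 1 M NaCl.
3. Separate on wide-pore C4 with water and acetonitrile, each containing 0.1% trifluoroacetic acid. Read at 280 nm against 10–250 µg/mL standards, requiring r² of at least 0.995.
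4. Calculate mg/100 g as C × V × D / (10 × m), where C is eluate concentration (µg/mL), V is eluate volume (mL), D is total extract volume over volume loaded, and m is sample mass (g).
5. Calculate percentage recovery as 100 × (spiked result − unspiked result) / amount added. If it reaches about 90%, keep the buffer. Otherwise, spike a finished extract too: losing that spike implicates the column step.
6. For low recovery, prepare fresh phosphate with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20, adjusting to pH 6.0 last. Include all four, since they work best in combination. Capture survives this much urea, but recovery declines towards pH 8. Consider two or three extractions below 100 mg/100 g.
7. Because support for this mixture comes from one laboratory, confirm that standards bind and repeat the spikes.

Increase the dose only if a shortfall remains. Even then, remember that a fresh spike does not establish recovery of protein denatured during manufacture.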